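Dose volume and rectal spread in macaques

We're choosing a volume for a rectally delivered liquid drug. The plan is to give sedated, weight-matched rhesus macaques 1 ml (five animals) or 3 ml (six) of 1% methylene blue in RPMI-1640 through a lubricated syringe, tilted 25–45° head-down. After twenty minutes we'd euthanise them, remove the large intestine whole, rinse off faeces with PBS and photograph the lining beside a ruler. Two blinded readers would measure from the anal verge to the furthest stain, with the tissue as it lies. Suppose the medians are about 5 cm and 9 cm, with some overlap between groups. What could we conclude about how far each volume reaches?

Let's put the amounts up first and see whether the dye could run out before the liquid stops. A 1% solution supplies 10 mg per ml, or roughly 30 mM, and remains visibly blue after a thousandfold dilution. Faeces will bind some, and bacteria can reduce some to the colourless form, but they would have to remove nearly all of it along centimetres of bowel within twenty minutes. We might miss a faint leading edge, but a large error is unlikely. Because the cationic dye binds mucus and tissue, a brief rinse should leave the mark.

Now we ask what happens after death. The bowel can shorten or stretch on removal, and if we allow roughly 10–20%, we get 0.5–1 cm on the shorter distance and 1–2 cm on the longer. That acts in the same direction in both groups, whereas we need to explain an 80% difference. Free dye could also shift during handling, perhaps more with 3 ml. However, rinse fluid gives seconds of diluted contact against twenty minutes of concentrated contact in life, so it is unlikely to add 4 cm of convincing stain. Keeping the gut level and rinsing promptly towards the anus will keep that small.

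We can check the geometry too. With a rough circumference of 4 cm, the two lengths span 20 and 36 cm², giving average liquid depths of 0.5 and 0.8 mm. Both are reasonable for a folded lumen that opens as it fills, so tripling the volume need not triple the distance.

We can conclude that 3 ml typically reaches further, about 9 cm against 5 cm, after twenty minutes in sedated, head-down macaques. These are approximate distances to the furthest contact, which need not mean continuous coating. If we want greater reach, we should choose 3 ml, recognising from the overlap that it will not reach 9 cm in every animal.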